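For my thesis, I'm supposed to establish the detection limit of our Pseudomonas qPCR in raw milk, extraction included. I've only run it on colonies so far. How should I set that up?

Spike known numbers of cells into raw milk and take each replicate through the whole extraction. Your limit (LOD95) is the concentration, in CFU/mL, detected 95% of the time. First run a genomic DNA standard curve to confirm 90 to 110% efficiency.

The main difficulty is that raw milk usually contains Pseudomonas already. Collect it aseptically from a few healthy cows, screen by qPCR and on CFC agar, and pool the negatives. If none is clean, use UHT whole milk, also screened because DNA survives heating, and compare recovery in raw milk at spikes well above background.

Grow a dairy-relevant strain, such as P. fluorescens, to early stationary phase at 25 to 28 °C. Dilute it in peptone saline, spike at no more than 1% of the milk volume, and plate the inoculum in triplicate on nonselective agar for the true dose. Spike before any spinning or fat removal so those losses count.

Start with tenfold steps from 100,000 to 1 CFU/mL, with three extractions each. Then run five or six twofold levels around where detection starts failing, with 10 to 12 extractions each, spread over three days with fresh cultures. Include unspiked milk, an extraction blank and no-template controls each time, plus an internal amplification control to reveal inhibition. Define a positive beforehand, using as many wells as you will routinely, and count extractions as your replicates.

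Fit detection against log concentration by probit or logistic regression, and report the LOD95 with its confidence interval. Confirm it with 20 fresh extractions, aiming for at least 19 positives. Report the milk, elution and template volumes too, because they set the floor. With 1 mL extracted and 5 µL tested from 100 µL, the three copies needed per reaction mean about 60 cells/mL for a single-copy target at perfect recovery. If you need better, pellet more milk or elute in less before starting the main experiment. If you pellet raw milk and deplete host DNA, try adding EDTA (pH 8) to 30 mM before the first spin, which prevents a clotted casein pellet that can cost signal. Check spike recovery with and without it, since EDTA can damage Pseudomonas cells.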